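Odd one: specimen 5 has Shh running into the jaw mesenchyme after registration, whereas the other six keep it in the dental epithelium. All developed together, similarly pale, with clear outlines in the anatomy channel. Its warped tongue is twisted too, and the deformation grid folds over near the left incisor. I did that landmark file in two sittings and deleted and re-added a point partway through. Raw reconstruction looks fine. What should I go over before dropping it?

Go over the landmark pairing first. Deleting and re-adding that point probably changed the order in one list, so that some specimen points now match the wrong reference points. That would explain the folded grid, twisted tongue and displaced Shh together, and with a good raw reconstruction the specimen should be recoverable.

Save a copy of the file, then display the specimen and reference side by side with point numbers showing. Check that the counts agree and step through each pair from just before your edit, including the last entry, since re-added points often go to the end. A run of points that are all off by one confirms it. If the culprit is not obvious, fit an affine transform and look for the largest residuals. These are more informative than residuals from the flexible warp, which can force even wrong pairs together.

If the numbering is right, look for a left and right swap around the incisors and tongue, which is easily done if the view was flipped in your second sitting. Then check for a duplicate point or one placed on the wrong slice. Failing those, see whether the tongue or jaw sits differently from the reference. If so, remove the points on the mobile part of the tongue and use a stiffer warp.

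Rerun from the original volume, and judge the result with Shh hidden. The grid should be free of folds (a positive Jacobian determinant throughout, if your software reports it), the tongue straight and the tooth germs aligned. If it is still wrong, place a fresh set of landmarks in one sitting, working from a named checklist.

Before excluding it, overlay the unwarped Shh on specimen 5's own anatomy. If it is epithelial there, the specimen still supports the other six, even if you have to omit it from the average as a registration failure. If it is already mesenchymal, section that jaw to check.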